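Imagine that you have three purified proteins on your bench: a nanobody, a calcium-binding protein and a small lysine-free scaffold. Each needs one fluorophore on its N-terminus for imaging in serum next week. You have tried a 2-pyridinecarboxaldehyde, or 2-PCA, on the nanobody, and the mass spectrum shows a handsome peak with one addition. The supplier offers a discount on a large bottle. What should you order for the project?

Order small amounts of several things. Your spectrum describes one protein with one reagent, and changing either can change the yield, the site and the lifetime.

First make sure that the termini are free. Proline in second position rules out 2-PCAs and triazolecarbaldehydes. Then give every protein a panel: a couple of 2-PCAs, a triazolecarbaldehyde, and perhaps an oxazoline, 2-ethynylbenzaldehyde, or benzaldehyde with cyanoborohydride. Those last three also hit lysines. Use 50 µM protein and 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. Drop ethynylbenzaldehyde to 10–25 equivalents, trading conversion for less overlabeling.

Take intact spectra, dialyze for 24 hours at 4 °C, and take them again. Watch for masses 18 Da above the expected dehydrated product, which can accompany misplaced 2-PCA. Divide the singly labeled intensity by the total for all forms, unmodified included. That is your yield, and you report multiple labeling separately.

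Now comes the part that matters most. Suppose your lysine-free scaffold still carries two labels. Can you trust the peak with one? You cannot, because the terminal label may have fallen off while the stray one stayed. Digest it and map the site by tandem mass spectrometry, or use another reagent. We have little evidence on how common these adducts are, and their sites remain unidentified, so check your own protein.

Then follow each conjugate for up to a week at storage and imaging temperatures. Keep dialyzing, or reattachment will hide the decay. Loss is one minus the ratio of the current labeled fraction to the initial one. Some pairs hold, others lose half in a refrigerated weekend, and moving the pH between 6 and 8 barely helps. Since you are using serum, also challenge with 1,000 equivalents of a dipeptide.

Choose by the correctly placed single label left on imaging day, and recheck with your real fluorophore. Buy one big bottle only if all three proteins pass.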